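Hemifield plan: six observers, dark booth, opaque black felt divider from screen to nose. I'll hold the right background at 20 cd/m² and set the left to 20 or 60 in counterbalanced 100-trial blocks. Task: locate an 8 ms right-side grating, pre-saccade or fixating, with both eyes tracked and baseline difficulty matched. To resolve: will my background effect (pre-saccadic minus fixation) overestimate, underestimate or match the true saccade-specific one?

Light from the left background can be absorbed by the felt, enter the left eye, or leak across and veil the grating. Black felt in a dark booth should pass little. Even a rough allowance of 1% of the extra 40 cd/m² adds only 0.4 to the right side's 20, lowering contrast by about 2%. That loss applies during both fixation and saccade preparation, so it largely subtracts out.

Light entering the left eye also constricts both pupils and shifts adaptation, which could change sensitivity more than leakage does. These changes settle early in each block and are again shared by both conditions. Matched baseline difficulty means that a common change should cost about the same in each.

To survive subtraction, an optical effect must differ between conditions when the grating appears. An 8 ms flash completed before the saccade reaches an essentially stationary eye, with the same geometry as in fixation. Tracking allows flashes overlapping the movement to be excluded.

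The pre-saccadic minus fixation background effect should therefore match the true saccade-specific effect, within measurement error, with no appreciable bias in either direction.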